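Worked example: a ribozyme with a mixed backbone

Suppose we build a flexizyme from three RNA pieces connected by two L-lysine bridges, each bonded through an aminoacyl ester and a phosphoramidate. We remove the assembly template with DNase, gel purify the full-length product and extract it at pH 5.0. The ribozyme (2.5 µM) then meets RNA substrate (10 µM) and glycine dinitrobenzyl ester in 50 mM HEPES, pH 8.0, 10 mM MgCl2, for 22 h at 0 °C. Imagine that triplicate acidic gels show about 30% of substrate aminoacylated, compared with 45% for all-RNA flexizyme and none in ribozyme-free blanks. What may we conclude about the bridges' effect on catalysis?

The blanks show that aminoacylation requires the ribozyme preparation. Yields of 30% and 45% correspond to 3 and 4.5 µM product, or about 1.2 and 1.8 net turnovers per ribozyme.

Hydrolysis of the ester bridges could make an equally good catalyst look worse. To explain the whole gap, roughly a third of the ribozyme would have to be inactive on average, implying a half-life of about 17 hours per molecule. Free aminoacyl esters are labile at pH 8, largely because of their protonated alpha-amino group. In the bridge that group is tied up as a phosphoramidate, which stabilizes the ester, and incubation at 0 °C slows cleavage further. Modest loss is possible, but it is unlikely to explain most of the difference.

A separate limit is that a 22-hour yield also reflects folding, product release and hydrolysis of the glycyl product, so it need not scale with the rate of the chemical step.

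The supported conclusion is that the two lysine bridges are compatible with substantial catalysis, giving about two-thirds of the all-RNA yield under these conditions. They impose a modest cost in overall performance. Assigning that cost to folding or chemistry, or quoting a rate ratio, would require time courses.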